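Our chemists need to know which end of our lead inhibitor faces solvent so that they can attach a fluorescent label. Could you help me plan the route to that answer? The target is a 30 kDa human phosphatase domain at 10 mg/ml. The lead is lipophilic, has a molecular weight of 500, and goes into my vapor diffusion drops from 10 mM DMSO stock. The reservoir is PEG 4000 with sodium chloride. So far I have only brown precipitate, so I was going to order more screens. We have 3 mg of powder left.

Choosing the attachment point from a structure requires clear density for the lead, and I would change its stock solvent before buying screens. Your drops ask a lipophilic compound to stay dissolved at nearly millimolar concentration in salty water, with the DMSO too dilute to help much. The resulting precipitate can block crystallization, and could follow you into every new screen. Avoid starting with a lower dose, because reduced occupancy could leave the orientation unreadable.

1. Make a vehicle from 250 µl Cremophor EL, 245 µl ethanol, 400 µl PEG 400, 100 µl water and 5 µl of 1 M Tris-HCl pH 8.0. Its surfactant probably keeps compound in micelles after dilution.
2. Dissolve 1 mg of powder in 200 µl to get 10 mM. For other compounds, the microliters per milligram are 100,000 divided by the molecular weight.
3. Mix 1 µl phosphatase with 1 µl reservoir, add 0.2 µl stock, and seal over your usual reservoir. You start with about 0.9 mM lead, a sixfold nominal excess over protein, although micelles may reduce the free amount.
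4. Set matching drops from the DMSO stock. For both solvents, include drops lacking protein and drops lacking the lead.
5. Read those controls first. Solid forming without protein points to the lead coming out of solution. Solid forming without the lead suggests that the solvent or reservoir disagrees with your phosphatase.
6. Collect data from any crystals and calculate an omit map, since they may hold protein alone.
7. If the density fixes the lead's orientation, give the chemists the positions that point into solvent and make no binding contacts.

Support for this mixture is slim, and its proportions may not be optimal. Let your parallel drops decide whether it suits this protein.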